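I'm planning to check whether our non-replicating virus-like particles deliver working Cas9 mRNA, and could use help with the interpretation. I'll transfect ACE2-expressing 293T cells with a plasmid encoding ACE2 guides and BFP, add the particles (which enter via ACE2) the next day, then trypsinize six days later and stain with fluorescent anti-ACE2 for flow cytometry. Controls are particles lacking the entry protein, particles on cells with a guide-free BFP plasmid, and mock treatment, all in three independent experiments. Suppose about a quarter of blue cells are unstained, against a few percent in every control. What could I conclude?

Because your particles enter through the protein you stain, it is worth asking whether they simply internalize or mask ACE2. That would have to persist for six days in about a fifth of blue cells, despite receptor turnover and cell division. It would also appear in the guide-free cells given the same particles, which stay at background. Trypsin damage, poor staining and spontaneous loss of expression would likewise affect your controls.

Could the guides lower ACE2 without Cas9 delivery? Your guide-bearing cells given entry-deficient particles argue against that. The loss requires both guides and entry-competent particles, as expected for editing.

Cas9 protein carried over from producer cells could also edit, but passive carryover is unlikely to explain an effect this large in particles designed to package mRNA. Particles made with Cas9 mRNA lacking its packaging signal would formally settle that distinction.

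You could conclude that the particles deliver functional Cas9 in an entry-dependent way, most plausibly as the intended mRNA, causing surface ACE2 loss in roughly 20% of blue cells above background. That figure probably understates the fraction edited, since cells retaining an intact copy or a tolerated in-frame edit can still stain. You would need sequencing only to confirm and quantify the edits themselves.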